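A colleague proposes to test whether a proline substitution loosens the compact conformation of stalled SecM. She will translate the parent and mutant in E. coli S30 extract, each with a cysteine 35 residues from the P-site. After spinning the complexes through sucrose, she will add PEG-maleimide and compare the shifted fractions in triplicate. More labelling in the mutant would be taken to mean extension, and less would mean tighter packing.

The chemistry is suitable, but position 35 could deliver the opposite of the truth. SecM constructs reach different labelling plateaus outside the tunnel, and from 35 outward an extended chain can label less than a compact one, with a plateau about half as high. A loosened mutant could thus be reported as tighter, and triplicates would merely reproduce the error.

She should first compare cysteines at 45 and 40 in both constructs, in one triplicate run with a no-cysteine control, going further out if labelling has not flattened. This will reveal whether the plateaus differ, though not why. If they coincide well clear of background, she can compare raw fractions at 25 and 30, where compact and extended SecM chains rank correctly.

If they differ, she should complete the series with 35, 30, 25 and 20, alongside compact and extended controls. This is the recommended design, even if its advantage over a lone site has not been formally measured. For each construct, she should find the steep, lasting decline from its own plateau, and conclude that proline extends the chain only if the mutant's decline lies nearer the P-site.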